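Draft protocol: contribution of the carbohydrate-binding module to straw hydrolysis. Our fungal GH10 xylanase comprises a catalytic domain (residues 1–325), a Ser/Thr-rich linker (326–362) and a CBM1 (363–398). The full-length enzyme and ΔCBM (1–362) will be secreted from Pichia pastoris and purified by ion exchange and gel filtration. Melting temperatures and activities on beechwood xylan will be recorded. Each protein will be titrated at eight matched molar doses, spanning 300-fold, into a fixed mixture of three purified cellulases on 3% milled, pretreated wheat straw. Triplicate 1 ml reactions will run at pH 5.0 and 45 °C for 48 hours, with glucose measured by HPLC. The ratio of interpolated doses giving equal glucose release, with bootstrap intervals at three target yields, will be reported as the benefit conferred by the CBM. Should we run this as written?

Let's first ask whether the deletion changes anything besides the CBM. Cutting at residue 362 turns an internal Ser/Thr linker, which Pichia will probably glycosylate, into a free tail. We can see what that does to our measure by imagining the catalytic domain alone. The ratio we plan to report equals the dose of ΔCBM over that of the bare domain, multiplied by the dose of the bare domain over that of the full-length enzyme. The second factor is what the enzyme gains from its linker and CBM. The first is the effect of the leftover tail, and we have silently set it to one.

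No algebra will give us its value. We have to rely on what limited experimental evidence suggests, which is that it can reach about four on straw even when melting temperature and xylan activity look normal. Other laboratories get mixed results and the cause is unproven, so we should measure it here.

We should therefore add the bare domain before running this. We will end it a few residues after the last helix in a structural model, express it in the same host, and check that it melts well above 45 °C. All three proteins then get the eight molar doses on straw, and we report both factors with bootstrap intervals at our three target yields.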